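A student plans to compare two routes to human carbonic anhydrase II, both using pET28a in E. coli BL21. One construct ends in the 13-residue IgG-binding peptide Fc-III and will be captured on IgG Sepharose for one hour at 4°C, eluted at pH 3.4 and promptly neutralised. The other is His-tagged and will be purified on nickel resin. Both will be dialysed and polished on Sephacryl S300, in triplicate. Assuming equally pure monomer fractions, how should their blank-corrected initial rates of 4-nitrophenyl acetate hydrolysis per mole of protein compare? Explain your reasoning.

I start with the fact that both preparations contain the same catalytic domain, whose esterase activity depends on a zinc ion at the bottom of a deep cleft. Could Fc-III disturb that? It would have to block the cleft or alter the fold in most molecules. A small peptide on the exposed C-terminus is unlikely to do either, and gel filtration should remove aggregates and disulfide-linked dimers.

The acid elution gives me more pause. At pH 3.4, carbonic anhydrase II can partly unfold and release zinc, and a zinc-free monomer would pass through Sephacryl looking normal. But the enzyme refolds well and binds zinc extremely tightly at neutral pH. Neutralisation comes promptly and before dialysis, so released zinc should largely still be in the fraction to rebind. I would expect most activity to return, provided the buffer contains no chelator such as EDTA or citrate. On the other route, nickel is unlikely to displace the tightly held zinc. Imidazole can inhibit the enzyme and hydrolyse the substrate, but dialysis and gel filtration should remove it, along with any acetate from the acid eluent.

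Then I consider the denominator. Fc-III adds two tryptophans to the enzyme's seven, raising its absorbance at 280 nm by roughly 20%. Using one extinction coefficient for both would create a modest apparent deficit, which construct-specific coefficients avoid.

I therefore expect approximately equal blank-corrected initial rates per mole in the same assay buffer, because both routes should deliver the same folded, zinc-containing active site, even if their yields differ. If the Fc-III preparation does fall somewhat short, I would incubate both with a slight excess of zinc and reassay before blaming the peptide.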